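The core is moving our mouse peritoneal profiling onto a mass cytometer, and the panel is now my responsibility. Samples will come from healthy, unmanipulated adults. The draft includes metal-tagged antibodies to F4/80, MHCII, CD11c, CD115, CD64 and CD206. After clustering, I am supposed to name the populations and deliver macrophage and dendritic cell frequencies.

Changing detectors leaves the biology unchanged. An F4/80-low MHCII+ cluster bearing CD115 and CD11c can contain monocyte-derived macrophages alongside apparent dendritic cells, so naming it from CD115 would overcount macrophages. My CD64 and CD206 channels will not fully divide it. I will reserve a metal for RELMα, stain after fixation and permeabilization, and set the cutoff with a metal-minus-one control. Within that cluster, each animal's positives count as macrophages and its negatives as dendritic cells. Those labels have limited experimental backing, and CCR2 or Flt3L dependence would test them.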